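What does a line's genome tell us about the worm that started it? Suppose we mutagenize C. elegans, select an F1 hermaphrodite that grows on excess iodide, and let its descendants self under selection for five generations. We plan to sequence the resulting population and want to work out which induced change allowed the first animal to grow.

Begin with the founder, whose new mutations are all heterozygous. Its survival fits either one dominant allele or two interacting recessives: losing one copy each of csnk-1 and doxa-1 protects worms from iodide, although neither loss alone does.

Now model two tightly linked mutations in trans, a +/+ b. Let a/a resist iodide and b/b die. Selfing gives one quarter a/a, one half double heterozygotes and one quarter dead animals. If survivors reproduce equally, the fraction carrying b after n generations is

H = 2/(2^n + 1).

By generation five, H is about 6%, and a small transfer can remove b entirely. The line stays resistant and is rescued by wild-type A. This is a likely route to partner loss, an event inferred from only one isolate with linked mutations.

Three steps follow. Because H falls with time, sample early. Because b is never homozygous in living worms, keep heterozygous calls. Because both hypotheses allow resistant a/a animals, distinguish them using a/+.

We therefore sequence the first unbackcrossed broods, recreate a by CRISPR in wild type, and test both genotypes, pursuing b among the early calls if only a/a survives.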